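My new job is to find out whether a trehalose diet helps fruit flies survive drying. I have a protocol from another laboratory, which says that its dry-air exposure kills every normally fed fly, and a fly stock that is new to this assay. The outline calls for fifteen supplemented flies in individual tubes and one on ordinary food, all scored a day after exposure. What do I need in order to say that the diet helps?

I notice that the outline credits every living fly to trehalose. That only works if ordinary flies of our stock all die in our chamber, and I have no record of that. One dead control would hardly help, since a single death is compatible with survival up to 95% at the one-sided 95% confidence limit.

I should ask how many comparable flies stand behind the protocol's claim, because such statements can rest on a single subject. I remember that some untreated African green monkeys survive a Nipah virus challenge reported to kill every one. I can't infer a rate for dried flies from that, but I face the same arithmetic. If half my flies would live regardless, a worthless diet gives me seven or eight apparent rescues.

So I'll calculate power for several ordinary-food survival rates, including one half, and set both group sizes from that. I'll expose the groups together and score them by the same rule at the same time. The diet gets credit only for survival beyond that of its concurrent controls.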